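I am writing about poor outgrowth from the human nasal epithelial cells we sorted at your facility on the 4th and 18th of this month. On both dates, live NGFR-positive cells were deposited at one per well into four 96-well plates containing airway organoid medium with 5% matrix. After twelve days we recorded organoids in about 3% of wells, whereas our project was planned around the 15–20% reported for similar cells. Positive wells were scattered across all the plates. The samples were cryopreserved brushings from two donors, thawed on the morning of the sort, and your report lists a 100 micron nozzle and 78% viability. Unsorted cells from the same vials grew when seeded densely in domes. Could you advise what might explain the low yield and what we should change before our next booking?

The likeliest cause is the stress of sorting freshly thawed cells and growing them alone. Published rates may come from fresh or expanded cells, and growth in dense domes does not test solitary survival.

Before your next booking, I suggest expanding the cells for five to seven days, if your project allows, and including 10 µM Y-27632 from dissociation through the first week. Add 50% conditioned medium, or use irradiated 3T3-J2 feeders if flat colonies are acceptable. Please also recheck any remaining plates at day 21.

Missed deposition is less likely, but we can check alignment with beads and sort wells of 1, 10 and 100 cells alongside a dome of sorted cells. Good growth per cell only at higher densities would implicate isolation, while poor growth throughout would suggest sorting damage. If yields stay at 3%, about 20 plates would give 60 clones.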